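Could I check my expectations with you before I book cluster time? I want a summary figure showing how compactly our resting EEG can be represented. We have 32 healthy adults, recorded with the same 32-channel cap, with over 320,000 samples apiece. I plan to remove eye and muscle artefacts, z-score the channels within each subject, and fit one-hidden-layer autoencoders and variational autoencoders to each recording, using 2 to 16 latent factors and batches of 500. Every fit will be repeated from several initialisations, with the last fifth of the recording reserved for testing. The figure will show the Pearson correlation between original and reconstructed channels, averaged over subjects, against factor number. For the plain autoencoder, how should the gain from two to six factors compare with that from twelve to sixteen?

I'll start at the source. Cortical activity spreads through the skull and scalp, so neighbouring electrodes share much of their signal, and a few broad patterns carry most of the variance. Cleaning removes eye and muscle activity, along with a little brain signal. Z-scoring discards amplitude differences between channels but preserves their correlations. Assuming each input is one 32-channel time sample, the bottleneck then behaves much like PCA, keeping the strongest shared patterns and leaving local activity and sensor noise behind.

Could cleaning manufacture a plateau? If I remove independent components, each costs one dimension, and average referencing costs another. About half the dimensions would have to go before sixteen factors reconstructed everything trivially. Removing a typical handful raises the curve somewhat without changing its shape, though I'd report the remaining rank.

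Could the last fifth contain patterns the model never learned? Drowsiness may change their strengths, but reversing the comparison would require minor training patterns to dominate the test data across many subjects. That seems unlikely with the cap staying in place.

Finally, correlation is roughly the square root of the fraction of variance retained, which compresses the late gains further.

So I expect the gain from two to six factors to be several times that from twelve to sixteen. As rough estimates, correlation might climb from 0.7–0.8 to around 0.9 over the first interval, then add only 0.01–0.02 over the second. I'd book the time expecting a steep rise that flattens.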